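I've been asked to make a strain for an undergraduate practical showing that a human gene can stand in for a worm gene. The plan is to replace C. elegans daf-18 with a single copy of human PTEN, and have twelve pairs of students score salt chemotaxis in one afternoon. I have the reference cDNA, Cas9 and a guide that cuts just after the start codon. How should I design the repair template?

My instinct is to change the reading frame and nothing else. That would join a coding sequence from one species to flanking sequences that evolved around another, and I'd be trusting the output to stay the same. It needn't. Transcription is only the first stage of expression, and a hybrid message may not deliver enough of a perfectly capable protein. From the outside, that looks just like a protein that can't do the work.

Here the flanks would be the daf-18 promoter and 3′ UTR, and PTEN placed between them leaves worms avoiding salt like nulls, despite full-length mRNA. A protein shortage is only the suspected reason. Whatever the reason, the class would go home believing that the function isn't conserved, although one copy of PTEN does restore attraction toward normal in a different arrangement.

I couldn't have deduced that arrangement, and its parts haven't been tested separately, so I'll copy it whole. After the native promoter come GFP::T2A, PTEN in frame with a stop codon, and the unc-54 3′ UTR, followed by the loxP-flanked selection cassette, which stays in. I'll use homology arms of about 500 bp, and make a null with the same guide and arms by omitting PTEN. Before term, I'll run both against wild type, with 100–200 adults per plate for 40 minutes, to see whether the rescue stands well clear of plate scatter.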